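Radioactive ATP stuck to charcoal is the traditional sign that certain enzymes have activated an amino acid. But the ATP acquires its radioactivity only when the reaction runs in reverse. A perfectly functional enzyme can leave the counter silent, probably because it works almost entirely forwards.

Young brain organoids can be just as deceptive. They contain an enzyme that activates thyroid hormone, yet their culture fluid may show none of its product, which is possibly trapped or broken down inside. Both measurements add a demand that working chemistry need not meet.

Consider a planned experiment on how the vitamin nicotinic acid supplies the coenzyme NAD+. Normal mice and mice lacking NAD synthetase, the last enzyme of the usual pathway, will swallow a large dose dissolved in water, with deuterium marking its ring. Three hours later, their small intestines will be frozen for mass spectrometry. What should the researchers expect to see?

Their added demand, in place of reversal or escape from a cell, is that the ring reach the product. Normal mice should oblige, mostly with NAD+ three mass units heavier. The mutants should show little label, inviting the mistaken verdict that the vitamin did nothing.

Yet their NAD+ can rise nearly as high, although the evidence is limited. The vitamin picks up a ribose sugar, and an enzyme, probably BST1, then swaps the marked ring for the body's own nicotinamide. The resulting nicotinamide riboside becomes unmarked NAD+. The researchers should therefore give some mice of each kind water alone, and measure the absolute increases in unlabeled and total NAD+ over those controls. The labels then help identify the route, with more labeled nicotinic acid riboside and more unlabeled nicotinamide riboside supporting the swap.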